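When indole fails to shield a Pseudomonas mutant from an antibiotic, it is tempting to declare the missing gene essential for protection. Often the mutant has been offered only the dose that suits the wild type. It may be protected at a higher or lower one, possibly because indole both rouses defences and stresses cells.

Whenever variants are tested at their parent's setting, a changed requirement can pass for a lost ability.

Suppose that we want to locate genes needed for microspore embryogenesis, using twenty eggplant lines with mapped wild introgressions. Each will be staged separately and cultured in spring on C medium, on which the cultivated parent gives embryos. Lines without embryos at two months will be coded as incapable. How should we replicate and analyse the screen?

The lines stand where the mutants did, and the parent's medium is the single dose. Replication would make each zero more convincing without explaining it, so a segment that alters medium preference could be reported as essential for embryogenesis. There is no one dose to titrate here, however, because the known alternative differs in salts, sugar, hormones and gel.

Compare whole recipes instead. For reasons not understood, some eggplant genotypes yield only callus on C medium's 2,4-D and kinetin, but direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Whether these lines do so needs testing. Culture each, and the parent, on both media in three replicates of 15 anthers. Analyse embryos and callus separately, including a line-by-medium interaction. Microspore embryos on either medium show that a line is capable, while failure on both supports a claim about those two media only.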